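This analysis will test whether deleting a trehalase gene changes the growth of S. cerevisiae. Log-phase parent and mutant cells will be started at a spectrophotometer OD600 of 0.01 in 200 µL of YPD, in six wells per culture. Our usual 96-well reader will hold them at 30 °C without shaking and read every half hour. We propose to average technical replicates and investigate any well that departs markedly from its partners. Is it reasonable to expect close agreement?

Close agreement is the right expectation. Replicate curves disagree in static YPD plates when yeast is seeded so sparsely that it grows as separate microcolonies, and variability also rises with smaller volumes. Our wells start at 0.01 in 200 µL, conditions that produce a uniform lawn and highly reproducible curves. A stray trace therefore deserves the ordinary checks for bubbles, contamination or a pipetting slip. We will overlay each set of six, document any faulty wells, average the rest, and compare parent with mutant across independent cultures as proposed.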